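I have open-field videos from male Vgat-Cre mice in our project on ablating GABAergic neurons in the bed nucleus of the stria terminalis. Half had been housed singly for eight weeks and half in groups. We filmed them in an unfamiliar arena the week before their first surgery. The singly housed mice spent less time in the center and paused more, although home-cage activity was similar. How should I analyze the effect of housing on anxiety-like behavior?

Use the standard open-field analysis. Pauses can reflect seizures or postictal suppression when mice have lived for a month or more without these neurons, and interpreting them then requires video-EEG during testing. Your videos predate surgery, so that cause is absent.

Score them blind to housing, with the same center zone and immobility threshold throughout. Compare center time, immobility and total distance, accounting for shared cages, and report effect sizes with confidence intervals. If center avoidance is not explained by lower overall movement, describe it as increased anxiety-like behavior in singly housed mice.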